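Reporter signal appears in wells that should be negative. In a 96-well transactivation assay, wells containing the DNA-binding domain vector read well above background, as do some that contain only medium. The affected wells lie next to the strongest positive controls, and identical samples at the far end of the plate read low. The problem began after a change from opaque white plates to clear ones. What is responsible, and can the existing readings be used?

This is almost certainly optical crosstalk. Assuming a luciferase readout, light from the positive controls is passing through the clear plastic and being counted in neighboring wells. Medium cannot make its own signal, and both the position of the affected wells and the change of plates fit.

Don't use the existing readings for quantitative comparisons. Even 1% leakage from a well 1,000 times brighter adds ten times a negative well's true signal, and inflated vector controls distort every fold activation calculated from them. Subtracting a single blank won't help because the error depends on position. Strong positives still count qualitatively, and samples far from bright wells may be usable provisionally if nearby blanks are at background and their controls are equally unaffected. Repeat anything weak or intended for publication.

Go back to opaque white plates. If you need to see the cells, grow them in clear plates and transfer the lysate, typically 20 µl, to a white plate for reading. White-walled, clear-bottom plates with white backing tape also work. Any leftover frozen lysate in reporter lysis buffer can be re-assayed with fresh substrate, which may save you a transfection.

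To confirm the cause, put one bright sample in the middle of a clear plate and a white plate, surround it with medium plus substrate, and read both. Crosstalk will produce a halo that fades with distance and largely disappears in the white plate. The less likely alternative is splashing or pipette carryover. If a suspect blank still glows after transfer to an isolated well of a white plate, it is contaminated, so change tips between wells and reduce shaking or injection speed.

Even white plates leak a little, so leave an empty row or column between the strongest positives and the negatives. If a halo persists, check the reader's plate definition and read height, then dilute the positives or use black plates, which cut crosstalk further at the cost of sensitivity.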